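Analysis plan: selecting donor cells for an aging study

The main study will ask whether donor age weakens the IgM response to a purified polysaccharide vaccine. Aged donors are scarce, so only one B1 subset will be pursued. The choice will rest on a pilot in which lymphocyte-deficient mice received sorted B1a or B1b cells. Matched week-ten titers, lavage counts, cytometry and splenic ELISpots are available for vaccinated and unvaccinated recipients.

Selection will depend on the cells recovered from each recipient. Animals given B1a cells can develop a sizable B1b population, so comparing arms, with or without adjustment for total B cells, could commit the study to the wrong subset.

B1 cells will be identified independently of CD5 and then classified by it. Each subset's count will equal its fraction of live cells times the live lavage total. Because prior evidence is narrow and laboratories report differing outcomes, we will first plot these counts by arm to establish whether mixing occurred.

Vaccine-specific IgM will then be plotted against each count, with Spearman correlations overall and within arms. If sample size permits and the counts are not strongly correlated, we will compare b and c in log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1). ELISpots and unvaccinated recipients will help assess migration and activation-related CD5 loss.

If phenotypes were retained, the arm comparison will decide. Otherwise, we will provisionally select the subset whose count tracks titers in both arms. Should total B1 number predict equally well, we will defer the choice.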